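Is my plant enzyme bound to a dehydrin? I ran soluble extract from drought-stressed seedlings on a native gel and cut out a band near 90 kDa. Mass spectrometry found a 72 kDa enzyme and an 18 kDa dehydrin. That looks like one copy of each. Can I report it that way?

Not yet. Dehydrins are disordered, so a real pair might migrate well above 90 kDa while dehydrin oligomers enter your slice unaccompanied. Electrophorese the extract alongside a verified, reconstituted pair and serial dilutions of both purified proteins, then probe the full lanes. If the pair runs higher and the lone proteins reach your band, they probably just co-migrate. Evidence for such behavior is mixed across labs, so test it yourself. With a membrane enzyme, you would also spike the standard into extract before rejecting it, because lipid and detergent move bands.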